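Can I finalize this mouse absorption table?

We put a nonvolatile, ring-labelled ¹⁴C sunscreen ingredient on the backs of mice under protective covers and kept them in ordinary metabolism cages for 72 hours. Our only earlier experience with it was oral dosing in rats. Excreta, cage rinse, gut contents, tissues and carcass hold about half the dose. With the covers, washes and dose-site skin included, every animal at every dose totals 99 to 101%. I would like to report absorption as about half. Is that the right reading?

Best answer: Yes, your data support that figure.

A move from oral rats to dermal mice does deserve a second look. A new species or route can turn ring carbon into CO₂, however involatile the parent is, and ordinary cages let that carbon escape. Neither low exhalation in rats nor oral results in mice would exclude this. When it happens, the summed absorption comes out too low and the overall balance shows a corresponding hole. You would then need to collect expired air to get more than a minimum estimate.

Your balance has no such hole. Each mouse closes to within about one percentage point, including those at the lowest dose. The useful comparison is between that gap and the amount absorbed, since a good total can consist mostly of washed-off material. One point against roughly fifty leaves no room for an exhaled fraction that would alter your conclusion.

Add urine, feces, cage rinse, gut contents, tissues and carcass, divide by the applied activity, and give the mean and spread. Show washed application-site skin separately as potentially absorbable. No repeat is needed.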